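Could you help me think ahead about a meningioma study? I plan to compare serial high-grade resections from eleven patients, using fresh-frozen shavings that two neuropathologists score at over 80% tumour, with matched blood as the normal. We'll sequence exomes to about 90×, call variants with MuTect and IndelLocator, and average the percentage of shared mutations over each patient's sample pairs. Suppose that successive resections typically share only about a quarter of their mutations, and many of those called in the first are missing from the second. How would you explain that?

The most likely explanation is substantial heterogeneity within each tumour, with branching evolution. The resections share an ancestor, but the recurrence grew from cells that had already diverged from those you first sampled.

The shared quarter represents the trunk, where I would expect early drivers such as NF2 loss. If the recurrence descended directly from the first sample's dominant clone, it would keep nearly all of those mutations and add more. Their absence suggests that surgery removed that branch, while a related population at the margin or in the dura regrew. Further growth and any radiotherapy would then add private mutations.

Could the missing mutations simply have gone undetected? At 80% purity and 90×, a clonal heterozygous mutation should appear in roughly 36 reads, and one present in a quarter of tumour cells in about nine. Some rare subclonal variants and indels will be missed, but hardly enough to explain such low overlap across patients.

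In practice, a single resection may poorly represent the next, so choose therapeutic targets from the trunk or the latest specimen.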